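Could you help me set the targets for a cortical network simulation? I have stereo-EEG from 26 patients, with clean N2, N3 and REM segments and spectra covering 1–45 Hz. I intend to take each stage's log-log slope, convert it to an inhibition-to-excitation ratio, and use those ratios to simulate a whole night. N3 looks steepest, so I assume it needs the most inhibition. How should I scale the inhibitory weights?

Hold off on scaling them, because your slopes probably track a moving bend. Intracranial spectra turn downward at a lower frequency in N3, which steepens a fitted line. Once that bend is modeled, expect almost the same exponent in all three stages. Switching to 30–45 Hz slopes, which are often steepest in REM, will not predict that exponent either.

First, fit log10 P(f) = b − log10(k + f^χ), plus peaks, and compare it by BIC with the k = 0 version in each stage. Calculate the knee frequency, k^(1/χ), flagging values outside your range.

Next, make that frequency your main simulation target. It should be much lower in N3 than in N2 or REM. This pattern rests on limited evidence, so test your patients' χ values against an equivalence margin chosen beforehand.

If χ holds level, tune the network to move its knee while preserving its exponent, and analyze simulated signals with the same pipeline. The slope differences alone would then give you no grounds for assigning stage-specific inhibition ratios.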